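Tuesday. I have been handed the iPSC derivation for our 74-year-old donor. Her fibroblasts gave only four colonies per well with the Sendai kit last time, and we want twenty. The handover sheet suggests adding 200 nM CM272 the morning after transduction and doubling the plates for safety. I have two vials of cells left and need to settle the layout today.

What keeps the factors coming? Sendai must keep copying its RNA, and CM272 induces interferon response genes that probably stop it. I could get no colonies at all, and doubling the plates would only waste her cells. The drug's benefit with lentivirus cannot help once the factors are gone. I will omit it and seed five wells plus three spares. The evidence is limited, so leftover cells can go into a small drug-versus-vehicle pilot tracking first-week vector RNA and viability. If we really want CM272, I will switch to episomal plasmids.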